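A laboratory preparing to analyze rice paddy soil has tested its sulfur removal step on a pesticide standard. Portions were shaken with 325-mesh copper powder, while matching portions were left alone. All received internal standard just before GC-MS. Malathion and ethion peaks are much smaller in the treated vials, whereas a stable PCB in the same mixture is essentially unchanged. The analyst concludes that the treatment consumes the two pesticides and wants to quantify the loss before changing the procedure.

Divide each pesticide's area by the internal standard's area, then compare treated with untreated vials. The reason follows from how a peak arises.

Let a vial initially hold analyte mass m, of which a fraction f survives. With final volume V, detector sensitivity k and injection factor j, the area is A = jkfm/V.

Internal standard of mass s enters after treatment and so suffers no cleanup loss. With sensitivity h, its area is S = jhs/V.

Dividing cancels volume and injection size, leaving R = A/S = kfm/(hs). An untreated vial has f = 1 and the same remaining terms. Therefore:

Recovery (%) = 100f = 100 × R(treated) / R(untreated).

The fraction f combines handling losses with losses to the reagent. Spilled or abandoned solution would lower the PCB too, so its survival points to the reagent.

Reaction with a metal occurs at its surface, and area per gram varies inversely with particle diameter. This is probably why acid-activated, well-rinsed 10–40 mesh granules, used cold, spare most of these pesticides in solvent, although size has not been separated from rinsing and temperature. With such granules, it would be premature to reject copper on the strength of the warning in EPA Method 3660B. Here, however, the copper is 325 mesh, or roughly 45 µm. The warning applies directly, and the analyst's reading stands.

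The work proceeds as usual:

1. Calculate recovery for triplicate portions, and report the loss as 100 minus their mean.
2. Stop using the powder for these targets and choose another cleanup, such as gel permeation.
3. Repeat the calculation for the replacement, including a treated blank, since contamination would inflate R.
4. Confirm recovery in spiked paddy extract after subtracting the native contribution.
5. Verify that the sulfur peak at m/z 64 and 256 disappears, since f says nothing about sulfur removal.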